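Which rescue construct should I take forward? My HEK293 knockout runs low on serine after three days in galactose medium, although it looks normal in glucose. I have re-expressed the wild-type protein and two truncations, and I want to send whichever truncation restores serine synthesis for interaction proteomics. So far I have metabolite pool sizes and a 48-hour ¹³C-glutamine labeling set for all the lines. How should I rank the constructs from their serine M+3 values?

**Best answer:** I would get a stronger measurement before ranking them. Glutamine sends little label into 3-phosphoglycerate (3-PG), even over days, so your choice could rest on noise. Labeled galactose is unpromising too, because it enters glycolysis slowly.

Use a brief glucose pulse. It labels 3-PG well, and a defect built up over days can survive minutes of glucose.

Grow the knockout, parental and rescue lines in unlabeled galactose for 72 hours. Spike concentrated [U-¹³C₆]glucose into the existing medium, using the lowest dose that labels 3-PG well in a pilot. Quench at least three wells per line at 10 minutes and three more at 30 minutes.

For 3-PG, phosphoserine and serine, correct for natural abundance and calculate M+3/(M+0 + M+1 + M+2 + M+3). Confirm that 3-PG labeling is substantial and similar across lines, then choose the truncation that brings product labeling closest to the wild-type rescue.

The method has had limited testing and could miss a rapidly reversed defect, so check that your unpulsed pool sizes support the same choice.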